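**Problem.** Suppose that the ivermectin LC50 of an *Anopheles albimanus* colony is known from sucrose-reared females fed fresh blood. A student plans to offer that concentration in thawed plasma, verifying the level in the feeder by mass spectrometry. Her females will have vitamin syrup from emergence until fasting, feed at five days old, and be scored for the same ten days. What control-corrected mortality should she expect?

**Solution.** Drug loss on containers need not concern her, since she will measure what the feeder holds.

She is, however, carrying a benchmark away from the conditions that defined it. A lethal concentration describes an organism on a given diet, receiving a substance in a given vehicle. Changing either can alter the response while leaving ordinary survival intact.

She changes both. Long vitamin feeding makes *An. dirus* harder to kill with ivermectin, and might do so here. Plasma offers no such hint: at equal concentrations it is less lethal than whole blood to *An. dirus*, but more lethal to *An. minimus*, and the cause is unknown. Mortality could therefore fall on either side of 50%, and be mistaken for a change in the colony.

Neither species can supply a correction for hers. To expect about half to die, she should return to fresh whole blood and sucrose. If she wants hardier controls, she can try 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, followed by 10% sucrose alone. A sucrose-only group from the same cohort will test whether this improves survival while leaving the LC50 nearly unchanged.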